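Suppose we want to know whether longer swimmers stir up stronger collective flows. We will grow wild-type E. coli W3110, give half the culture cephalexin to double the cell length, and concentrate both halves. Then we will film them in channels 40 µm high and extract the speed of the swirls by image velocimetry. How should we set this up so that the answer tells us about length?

First, change the strain: use W3110 Δflu, which lacks the adhesin Antigen 43, for both lengths. Bench experience is that cephalexin can make wild-type cells clump heavily, so our original plan could measure stickiness along with shape. The mutant has served well in such work, although nobody has shown that Antigen 43 causes the extra clumping.

Grow it in tryptone broth at 34 °C to an OD600 of 0.7, giving one flask 0.01% cephalexin for the last hour. That takes the cells from about 2 to 4 µm.

Now look at them, because a culture can swim normally and still contain clumps. Wash both batches alike, match them at your highest volume fraction, and watch for as long as you intend to film. Count groups that stay attached, and ignore passing swirls. If clumps persist, try clearing debris or elongating without the drug.

In our 40 µm channels, the long cells will build collective motion more slowly as volume fraction rises. At 8 µm, that gap vanishes. So once both suspensions stay dispersed, compare at equal volume fraction and accept the weaker swirls as your result.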